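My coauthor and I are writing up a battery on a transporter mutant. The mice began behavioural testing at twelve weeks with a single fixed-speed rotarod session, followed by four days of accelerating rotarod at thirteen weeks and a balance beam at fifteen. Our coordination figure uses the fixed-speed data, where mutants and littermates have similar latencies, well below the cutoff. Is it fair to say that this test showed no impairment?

That reading is fair. The thing to check in a battery is what came before the test you are interpreting. Earlier rod sessions, including accelerating ones, can give mutants enough skill to conceal poor coordination, and a null then needs checking in naive mice or on an unfamiliar task. In your schedule, the fixed-speed session came first. The animals were naive when you collected those latencies, and the following week's practice cannot have changed them.

Go ahead with the standard comparison. Plot each mouse's values, looking at trials and sexes separately before combining them. Fit genotype, speed, their interaction and sex, with mouse as a random effect, and give the genotype difference with a confidence interval so that readers can see how large a deficit remains compatible with the data.

Put the test order in the methods. If the model bears out the figure, write: "At twelve weeks, on first exposure to the rotarod, mutants showed no detectable impairment at fixed speeds." That claim needs no additional animals or caveat about training.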